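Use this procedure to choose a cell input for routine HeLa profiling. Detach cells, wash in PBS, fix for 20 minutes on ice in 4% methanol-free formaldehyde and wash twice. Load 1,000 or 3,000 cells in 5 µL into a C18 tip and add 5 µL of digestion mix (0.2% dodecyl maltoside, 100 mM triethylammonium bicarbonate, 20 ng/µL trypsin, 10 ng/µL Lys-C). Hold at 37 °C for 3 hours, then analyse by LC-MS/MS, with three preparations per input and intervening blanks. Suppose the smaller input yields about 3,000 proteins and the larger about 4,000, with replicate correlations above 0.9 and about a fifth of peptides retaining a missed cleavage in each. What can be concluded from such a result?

Your readout is peptide ions identified by their masses and fragments, so the first question is whether anything other than digested cells could supply them. Trypsin, keratins and residual serum would give a limited set of proteins, nowhere near thousands of human ones. Carryover could flatter the smaller input, but your intervening blanks test for that. If you use matching between runs, check the counts without it, since the larger samples can lend identifications to the smaller.

Fixation could hide peptides by modifying lysines and cross-linking proteins. However, 20 minutes on ice is mild, and the proteases can still release many unmodified peptides. Seriously obstructed digestion would give sparse identifications and abundant missed cleavages, whereas a fifth is ordinary for a short digest. Enzyme is also ample: 150 ng faces roughly 200 to 750 ng of cell protein, and the unchanged missed-cleavage rate suggests that it keeps up at the higher load.

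You can conclude that the procedure gives reproducible profiles at both inputs, with comparable digestion, and that tripling the cells adds about a third more proteins. That diminishing return is expected as you reach less abundant proteins. The correlations support overall consistency, though the wide abundance range makes them a lenient measure of precision for individual proteins. For routine HeLa work, where cells are plentiful, I would choose 3,000 cells. Using 1,000 is reasonable when material is limited and about three quarters of the depth will do.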